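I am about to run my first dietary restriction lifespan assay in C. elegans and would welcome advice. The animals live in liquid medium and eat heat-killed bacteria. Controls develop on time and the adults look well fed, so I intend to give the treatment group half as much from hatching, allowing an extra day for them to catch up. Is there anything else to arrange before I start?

An extra day may not help, because those larvae could enter dauer and stop developing. Healthy controls show only that the full ration meets their minimum. Live bacteria can leave a margin of tens of times, whereas heated bacteria may not tolerate halving. Evidence for that limit is sparse, so treat it as something to check.

Raise both groups together on the control ration, then wash and separate them as young adults. Hold heating conditions, storage and worm density steady.

If you must begin at hatching, first test your batch at 200, 100, 75, 50 and 25 percent, with parallel live-food cultures. Track maturation daily for about a week, and confirm suspected dauers by survival in 1 percent SDS. Pick a ration on which nearly all become adults, since scoring rare escapers biases lifespan. Only then fix your dates.

Confirm adulthood in both groups before scoring, and retest each batch. Avoid adding peptone as a quick remedy, because it can shorten life by itself.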